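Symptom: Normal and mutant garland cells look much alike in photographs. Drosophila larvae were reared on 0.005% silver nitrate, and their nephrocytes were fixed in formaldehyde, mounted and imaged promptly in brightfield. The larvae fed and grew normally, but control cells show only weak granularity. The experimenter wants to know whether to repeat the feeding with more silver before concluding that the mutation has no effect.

Likely cause: The silver may be present as yellowish inclusions that barely show against the bright field. Shielding slides from UV keeps them that way.

Remedy: Before changing the diet, darken the inclusions on the existing slides. Record any fluorescent labels first with matched exposures, since they may bleach. Focus on a cluster using transmitted light, select the DAPI filter, and give it a timed 10 seconds from a warm 100 W mercury lamp at 40x. The resulting brown colour is permanent. Switch back and take a focus stack, using camera settings established on a UV-treated control.

Colour depends on light history, so treat all clusters of all genotypes once, through unchanged optics, whether or not granules are visible.

Verification: Silver-fed controls should now contain distinct brown granules, and equally irradiated silver-free cells should contain none. Severe trafficking mutants may remain nearly blank. The evidence for this remedy is qualitative, so check the dose on a spare control at cumulative times of 5, 10, 20 and 40 seconds, keeping the shortest that completes the change.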